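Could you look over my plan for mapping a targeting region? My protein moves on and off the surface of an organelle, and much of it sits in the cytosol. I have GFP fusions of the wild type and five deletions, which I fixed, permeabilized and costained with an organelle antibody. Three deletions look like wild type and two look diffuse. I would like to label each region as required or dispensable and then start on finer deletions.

Measure all six constructs in living cells before cloning more. Permeabilization can wash out soluble protein, so a small bound remnant looks like normal targeting. Your two diffuse deletions do not rule this out for the other three. Processing can also erase real binding, leaving those two unresolved as well.

1. Express the fusions at matched, near-endogenous levels with an independent live organelle marker.
2. Take confocal images at 37°C, recording the dim cytosol without saturating the organelle.
3. Draw the organelle mask from the marker alone, using one rule throughout.
4. Subtract background and calculate percent targeted = 100 × summed GFP in the mask / summed whole-cell GFP.
5. Score 20–30 cells per construct across independent transfections. Compare with wild type, whose share may be small, and with free GFP, which shows what overlapping cytosol contributes.
6. Test function with the endogenous protein inactivated.

Experience with fixation differs between labs, so check each construct both live and processed. Let the live values decide where you make finer deletions.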